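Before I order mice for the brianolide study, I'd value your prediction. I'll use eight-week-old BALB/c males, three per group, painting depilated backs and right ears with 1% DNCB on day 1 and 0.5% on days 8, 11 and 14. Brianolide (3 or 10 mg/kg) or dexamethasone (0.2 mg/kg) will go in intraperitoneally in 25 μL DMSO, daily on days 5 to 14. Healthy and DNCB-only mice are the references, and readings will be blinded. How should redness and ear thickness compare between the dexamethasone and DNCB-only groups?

DNCB is a hapten, so the first painting modifies skin proteins and primes T cells over roughly the following week. The later paintings recall that response, producing vasodilation, oedema, cellular infiltration and eventually epidermal thickening. Dexamethasone suppresses the cytokine production and leukocyte recruitment behind these changes. Starting on day 5 means that much of the priming will already have happened, but you cover all three challenges, and 0.2 mg/kg daily is a modest but active dose.

I do wonder about the DMSO, since the DNCB-only mice apparently get no injection. For a 25 g mouse, 25 μL is roughly 1 g/kg, which can irritate the peritoneum and may have a mild anti-inflammatory effect. To reverse the comparison, it would have to worsen distant skin inflammation enough to cancel a potent steroid, which is unlikely. Giving the DNCB-only mice the same DMSO costs no extra animals and will help when you attribute a smaller effect to brianolide.

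So I expect the dexamethasone mice to have less redness and thinner right ears than the DNCB-only mice, with the gap clearest after the second and third challenges, around days 12 to 15. They will probably remain somewhat above healthy values. Measure each ear against its own baseline at a fixed interval after painting. With three mice per group, the direction should be visible, although the size of the reduction will be imprecise.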